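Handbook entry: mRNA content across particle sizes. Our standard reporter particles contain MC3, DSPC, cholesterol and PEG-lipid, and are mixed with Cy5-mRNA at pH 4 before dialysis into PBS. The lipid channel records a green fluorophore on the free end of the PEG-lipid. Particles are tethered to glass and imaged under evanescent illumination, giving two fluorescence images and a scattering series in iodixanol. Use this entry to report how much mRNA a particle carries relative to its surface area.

These signals arise as the components sort themselves during mixing. Protonated MC3 gathers RNA into the interior, while the hydrophilic PEG chains remain at the boundary with water. An anionic lipid dye such as premixed Rhod-DOPE can end up following volume, probably because it is gathered in with the RNA. Our fluorophore is on the PEG-lipid, which reports area, so the usual surface normalization applies.

1. Subtract local background and match spots between channels. An uncorrected offset would distort the dimmest particles most.
2. Normalize the scattering in 0–30% iodixanol to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. This supplies a size axis independent of fluorescence. Discard poor fits and sizes where scattering no longer rises with radius, because those radii are unreliable.
3. Correct scattering and fluorescence for the decaying field, since large particles extend into weaker light. For fluorescence, divide by the average of exp(−z/d) over the labelled region, with z the height and d the intensity decay length.
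4. Count particles lacking Cy5 as their own group, so that they do not lower the estimate for loaded particles.
5. Divide corrected Cy5 intensity by corrected green intensity. Report this as relative mRNA per unit area, because the green signal grows as r².
6. Plot the ratio against radius. With uniform filling, expect it to roughly double when radius doubles, since volume grows faster than surface. Such a rise does not mean that the RNA is packed more tightly.

Keep illumination, exposure and labelling fractions constant between batches, so that their ratios can be compared directly.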